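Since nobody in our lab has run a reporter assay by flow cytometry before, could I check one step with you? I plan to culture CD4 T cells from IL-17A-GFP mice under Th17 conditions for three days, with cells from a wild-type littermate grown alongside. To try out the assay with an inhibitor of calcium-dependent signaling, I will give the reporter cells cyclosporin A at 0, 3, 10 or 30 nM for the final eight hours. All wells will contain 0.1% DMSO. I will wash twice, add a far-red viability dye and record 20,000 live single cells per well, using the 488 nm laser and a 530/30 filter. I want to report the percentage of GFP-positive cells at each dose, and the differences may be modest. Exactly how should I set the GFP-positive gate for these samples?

What should my negative population be? I want cells that resemble the reporter cells but lack GFP. Activated T cells are larger and more autofluorescent than resting ones, so your littermate cells, grown under Th17 conditions with the same DMSO, washes and dye, fit well. Untreated reporter cells cannot serve, because they contain true positives.

Could that control look clean while the gate misreads treated cells? The remaining difference is cyclosporin A. It does not fluoresce appreciably under 488 nm excitation, and it is present at nanomolar levels before two washes. Could it lower autofluorescence by preventing cells from enlarging? That would concern me with treatment from the start, but these cells will already be blasts before the final eight hours.

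What about dead cells or spillover? The viability and singlet gates remove dead cells and doublets, and a far-red dye contributes negligibly at 530/30.

Are 20,000 cells enough? At an illustrative 20% positive, the counting error is the square root of 0.2 × 0.8 / 20,000, or about 0.28 percentage points. Variation between cultures will probably matter more.

Would a small response mean the gate was wrong? Not necessarily, because GFP made before treatment can persist beyond eight hours, so the percentage may understate inhibition wherever the boundary sits.

I would therefore use the standard wild-type gate. Select cells by forward and side scatter, including the blasts, then singlets, then live cells. On the wild-type sample, plot 530/30 fluorescence against forward scatter and place the boundary so that about 0.1% lie above it, which is 20,000 × 0.001 = 20 events. Apply that gate unchanged to every reporter well, acquired in the same session at the same settings. I am confident this will compare the doses fairly, and I expect any decline to be modest.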